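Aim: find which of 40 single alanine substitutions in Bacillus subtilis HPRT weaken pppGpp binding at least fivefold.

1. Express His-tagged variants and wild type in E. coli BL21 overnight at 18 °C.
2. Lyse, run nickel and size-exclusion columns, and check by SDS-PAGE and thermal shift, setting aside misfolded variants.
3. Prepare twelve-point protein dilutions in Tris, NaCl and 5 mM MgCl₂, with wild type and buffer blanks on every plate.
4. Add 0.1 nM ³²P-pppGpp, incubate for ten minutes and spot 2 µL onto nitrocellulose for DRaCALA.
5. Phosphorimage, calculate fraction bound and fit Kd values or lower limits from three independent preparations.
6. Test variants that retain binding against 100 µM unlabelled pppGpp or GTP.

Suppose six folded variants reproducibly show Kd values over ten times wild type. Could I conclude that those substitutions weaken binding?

DRaCALA reports binding because protein sticks to nitrocellulose and holds labelled ligand at the centre of the spot while free ligand spreads outward. A false loss of affinity would therefore require something that lowers retained signal in particular variants without changing their binding in solution. Poor immobilisation is one candidate, but a single alanine is unlikely to abolish adsorption of a whole folded protein. Faster dissociation during spotting could exaggerate a shift, although that would itself usually reflect weaker binding.

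An inactive preparation is another possibility, since the fit uses total protein concentration. To mimic a tenfold shift, roughly nine tenths of the protein would have to be unavailable in three independent preparations. Size exclusion, SDS-PAGE and thermal shift make that improbable. Nucleotide carried over from E. coli could compete, but two columns should remove most of a readily exchanging ligand. A contaminating phosphatase is similarly unlikely to follow the same six variants through repeated purification.

The assay conditions also look suitable. At 0.1 nM, the probe should be far below the Kd, so ligand depletion should not distort the fits. Magnesium is supplied, and ten minutes is probably ample for a small nucleotide to equilibrate. Degraded probe would lower the wild-type plateau on the same plate. Variants that never saturate are properly reported as lower limits, and competition would add little where there is hardly any signal to displace.

Finally, HPRT is oligomeric, and a substitution could reduce affinity by altering a subunit interface or a loop rather than removing a ligand contact. That would change the explanation, but the substitution would still weaken binding.

The conclusion is therefore justified with good confidence, and the work can go ahead as planned. Reproducible shifts above tenfold comfortably exceed the fivefold threshold, leaving little risk that those six are misclassified. The supported claim is that they weaken pppGpp binding under these conditions, without implying that each residue touches the ligand.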